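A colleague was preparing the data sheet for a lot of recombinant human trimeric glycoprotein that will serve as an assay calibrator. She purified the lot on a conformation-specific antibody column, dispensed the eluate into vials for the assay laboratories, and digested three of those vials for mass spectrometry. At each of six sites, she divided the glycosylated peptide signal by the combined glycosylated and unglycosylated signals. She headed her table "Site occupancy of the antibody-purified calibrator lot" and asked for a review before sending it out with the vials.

Most people would digest a few vials and report the ratios directly, as she did, and here that is correct.

The point to examine is whether the molecules measured are the ones the table claims to describe. An antibody that recognizes a fold or a glycan can pull an unusually well-glycosylated subset out of culture medium. Occupancy can then read some 20 percentage points or more above that of secreted trimer as a whole, including at positions well away from the binding site. A claim about everything the cells released in trimeric form would therefore need material isolated through a tag and a sizing column.

Her data sheet describes the vials, however, and the vials contain the antibody eluate. Whatever passed through the column will never reach an assay laboratory, so there is no mismatch between her sample and the population of interest. A tag-purified preparation would describe material that the recipients will not use. Her calculation is sound, her heading states the purification route, and the table can go out as written.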